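## Sampling mummified dolphins

In mummified dolphins, frozen muscle gives less fragmented DNA than skin, although skin gives more and purer DNA. Choosing skin for its yield can therefore cost you fragment length. The gap is enough for muscle to pass integrity requirements for PCR-free and degraded-input libraries more often, but do not count on meeting standard whole-genome or long-read requirements.

When length matters, frozen muscle is your best bet, though results differ between labs.

This is not a like-for-like comparison, because skin needs extra disruption and overnight digestion, whereas muscle digests in 1.5 hours. Muscle may be sheltered from sunlight and weather, but processing could also break skin DNA, and muscle's long fragments could be microbial.

## Collecting and measuring

Cut muscle from below and behind the dorsal fin, bag it, and freeze it at −20 °C. In mummified muscle, freezing gives less fragmented DNA than room-temperature ethanol, though not necessarily more samples that pass requirements. Without a freezer, use 96% ethanol. Keep skin from mummified or badly decomposed carcasses in 96% ethanol, which leaves its DNA less fragmented than freezing does.

Expect muscle extracts to range from nearly undetectable to about 100 ng/µL. Collect spare tissue, including deep layers. If yield falls short, first try more starting tissue, and if integrity falls short, try deeper muscle.

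Concentration does not predict integrity, so measure fragment length on an agarose gel or by automated electrophoresis. Absorbance ratios are unreliable below about 20 ng/µL, so do not reject dilute extracts on those alone.

## Checking it in your lab

Before committing mummified samples to sequencing, split skin and muscle from a few carcasses between freezing and ethanol, extract with matched digestion times, and compare them on a gel and by a long cetacean-specific PCR. Stay with frozen muscle unless another combination gives better amplification of long dolphin DNA.

## How far it holds

The muscle advantage applies to mummified common dolphins from western Portugal, extracted with one column kit. Check before relying on it with other species, climates or extraction methods.

Skin remains a good choice whenever quantity or purity matters most. Its DNA is less fragmented in fresh to moderately decomposed carcasses, though muscle often gives longer fragments there too. In advanced decomposition short of mummification, expect fragmentation in every tissue and plan libraries for degraded DNA. Mummified carcasses can give longer DNA than those at that stage, so do not write them off.

By default, freeze plenty of muscle from a mummified dolphin, keep skin in ethanol as a backup, and choose extracts by measured integrity.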